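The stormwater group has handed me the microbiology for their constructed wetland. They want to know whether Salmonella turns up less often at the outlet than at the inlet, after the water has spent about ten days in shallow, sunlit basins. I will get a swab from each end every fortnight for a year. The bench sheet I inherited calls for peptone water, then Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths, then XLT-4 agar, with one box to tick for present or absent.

Any claim that the wetland works will rest on outlet negatives, so I need to trust those. RV and TT can both come up empty while the pre-enrichment contains culturable Salmonella. Stress from time in water is a possible, untested reason. If outlet cells are the more stressed, I could credit the wetland for losses that happened in my tubes. The essential change is a plate that bypasses the broths.

1. I will shake each swab in 100 mL buffered peptone water with 40 mg/L novobiocin at 42°C for 20–24 hours.
2. I will streak that culture directly onto XLT-4 on transfer day, which avoids storage losses.
3. I will also put 1 mL into 10 mL TT and 0.1 mL into 10 mL RV for 20–24 hours, holding TT at 37°C and RV at the standard 42°C.
4. If we can stock modified semisolid RV all year, I will inoculate it with 0.1 mL of pre-enrichment and incubate it at 37°C for 20–24 hours.
5. Each broth and any spreading growth will get its own XLT-4 plate. I will incubate every plate at 37°C and read it at 24 and 48 hours.
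6. I will purify up to three suspect colonies and confirm them by PCR.
7. Any confirmed isolate will make the swab positive. "Not detected" will require every route, including the direct plate, to be negative.

The sheet therefore needs a column per route, and the routes must stay the same at both ends all year. Each month I will divide positives missed by both broths by all positives, keeping inlet and outlet separate. Broth recovery can sag for a whole season, so I will check whether any apparent removal survives counting those extra positives.

The evidence for this comes from a few creeks, and my gain may differ in a wetland or with RV at 42°C. My own columns will tell me.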